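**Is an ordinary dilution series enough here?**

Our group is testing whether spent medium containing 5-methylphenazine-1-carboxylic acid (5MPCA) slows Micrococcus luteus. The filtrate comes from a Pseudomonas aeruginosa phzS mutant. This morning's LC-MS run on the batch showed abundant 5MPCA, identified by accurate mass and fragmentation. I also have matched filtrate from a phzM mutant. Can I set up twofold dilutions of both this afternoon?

**Best answer**

Yes, go ahead. Such mutants sometimes yield barely any 5MPCA, and results vary among labs, so each batch needs checking. When it is missing, the fix is E. coli carrying phzA-G, phzM and late-frameshifted phzS, cultured at 30 °C with plasmid selection. Your LC-MS already shows plenty, so keep your source.

Start undiluted, aerate well and compare the filtrates at equal dilutions. Adding 5 mM dithiothreitol to both just beforehand should increase 5MPCA activity, provided Micrococcus tolerates the reductant alone. Report the effect as that of a mixture containing 5MPCA.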